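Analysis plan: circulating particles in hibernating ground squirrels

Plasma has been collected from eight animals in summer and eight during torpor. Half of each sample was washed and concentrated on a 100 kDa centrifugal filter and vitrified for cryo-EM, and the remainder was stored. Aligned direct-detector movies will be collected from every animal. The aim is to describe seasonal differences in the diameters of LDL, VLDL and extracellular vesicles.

LDL diameters will not be taken from these grids. Filtered plasma keeps enough protein after washing to obscure LDL in projection, so measuring everything visible would undercount it and shift the distribution upward.

Grids will pass if thin vitreous ice shows discernible VLDL, provisionally defined as filled 30–80 nm spheres without a bilayer. Granularity, indistinct LDL and scarce vesicles will not cause rejection. Candidates of 18–25 nm will be logged as putative and excluded from seasonal comparisons. Pilot counts will set image numbers.

Stored plasma will be divided. One portion will pass through a 35 nm size exclusion column for clearer VLDL and vesicle imaging. Because this also depletes LDL, another will go to a pilot density ultracentrifugation for LDL sizing. Circle fits will be checked against manual annotations for each preparation, and counts will not be reported as plasma concentrations.

These expectations rest on qualitative evidence from human plasma. We will test them by comparing purified LDL in buffer with an equal amount spiked into retentate from each season.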